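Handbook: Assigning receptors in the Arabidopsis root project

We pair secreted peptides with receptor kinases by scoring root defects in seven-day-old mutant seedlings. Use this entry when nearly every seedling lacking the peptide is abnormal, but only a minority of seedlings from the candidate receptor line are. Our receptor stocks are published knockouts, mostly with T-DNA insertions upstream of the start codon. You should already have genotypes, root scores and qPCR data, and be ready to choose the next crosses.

Establish that the receptor protein is gone before crossing to paralog mutants. A little remaining receptor can keep most roots normal.

1. Map the insertion. An upstream T-DNA leaves the coding sequence usable, and low qPCR values do not establish protein loss.
2. Blot seven-day-old roots beside wild type and, if available, a confirmed null, which identifies nonspecific bands. Check the epitope, because a C-terminal antibody misses N-terminal fragments.
3. If doubt remains, delete the coding region and verify protein loss. This matters most, since every later cross depends on it.
4. Grow the deletion, insertion line, peptide null and wild type together. Score frequency and severity, and confirm with an independent marker. Use rescue or a second null to exclude background effects.
5. If the deletion matches the peptide null, the gap needs no second receptor. This supports a shared pathway without proving binding or excluding a co-receptor.
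6. If it stays milder, cross the deletion to paralog mutants. Avoid the insertion line, because genes in either the same or a parallel pathway can enhance a partial allele.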